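**Handout: when equal treatment hides a difference**

A fish biologist would naturally assume that two DNA constructs yielding equal protein in medaka eggs are equally good. But that tie comes from the customary injection into cytoplasm. Injected into yolk, one yields several times more, possibly because it is especially active in the surrounding layer.

More generally, candidates work best in different circumstances, so a ranking obtained in one may not transfer to another.

**Exercise**

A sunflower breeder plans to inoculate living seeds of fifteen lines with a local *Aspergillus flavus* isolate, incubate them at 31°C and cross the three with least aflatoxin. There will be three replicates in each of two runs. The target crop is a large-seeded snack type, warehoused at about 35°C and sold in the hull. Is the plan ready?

**Solution**

The lines stand where the constructs did, and the incubation temperature replaces the injection site. Lines that look equally clean at 31°C might diverge in the warehouse, leaving the breeder with overrated parents. The biologist can adopt the better site, but the breeder must accept the heat, and so should select on worst performance.

The plan needs a second screen. Maize kernels resistant at 31°C can carry as much aflatoxin as susceptible ones at 35°C. This rests on few varieties and only raises a suspicion for sunflower. To settle it, add an equally replicated, concurrent set at 35°C, changing nothing else, and cross the lines whose higher toxin mean is lowest.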